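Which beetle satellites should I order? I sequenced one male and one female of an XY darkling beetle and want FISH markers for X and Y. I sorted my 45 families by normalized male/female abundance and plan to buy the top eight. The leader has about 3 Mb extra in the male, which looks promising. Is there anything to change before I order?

Yes, give four slots to highly and moderately abundant tandem families, whatever their ratios. Autosomal copies can hide a large Y block, and equal amounts on X and Y may sit on different arms, so excellent probes can score near 1. Your leader could be a polymorphic autosomal cluster despite those 3 Mb.

Fill the other four from biased families (ratio at least 2, below 0.75, or no female reads), starting with the most abundant. Keep rare, strongly male-biased ones in contention, since they may mark only Y. Then compare signal positions in several beetles per sex.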